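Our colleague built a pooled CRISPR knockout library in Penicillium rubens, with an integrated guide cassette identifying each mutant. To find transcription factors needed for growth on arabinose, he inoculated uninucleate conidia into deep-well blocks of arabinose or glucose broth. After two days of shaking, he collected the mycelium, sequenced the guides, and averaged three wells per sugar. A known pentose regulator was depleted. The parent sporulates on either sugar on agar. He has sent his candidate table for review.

The table needs a reproducibility check before anyone uses it. Please plot gene fitness from each well against the others. Pooled mycelium grown in broth can yield correlations of only about 0.1 while still revealing an expected regulator. Guides act as barcodes here, so changing the tag offers no protection. Hyphae stay connected, which may let accidents of early growth decide the counts.

I recommend repeating the selection on agar and reading guides from the next generation of conidia. Reserve part of a fresh spore suspension, plate the remainder on 1% arabinose and 1% glucose, and wait for new spores to mature. Mix each replicate's harvest thoroughly before extracting DNA.

Score genes by their mean guide log2(final/reference relative abundance). Accept those below −1.5, with a score-to-standard-error ratio below −3, against both the reserved spores and the glucose harvest. The glucose comparison removes regulators needed for sporulation generally.

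Agreement could reach roughly 0.6, but that expectation is borrowed from another fungus, so verify it on a few plates first. Until then, the candidates remain provisional.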